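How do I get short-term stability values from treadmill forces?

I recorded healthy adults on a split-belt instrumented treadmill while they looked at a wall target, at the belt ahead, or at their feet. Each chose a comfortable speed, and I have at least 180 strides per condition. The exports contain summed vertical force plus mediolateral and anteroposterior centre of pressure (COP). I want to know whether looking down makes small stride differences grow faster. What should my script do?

Have it build a divergence curve for each signal, then let that curve's height set the fitting range.

The range matters because your signals rise for very different lengths of time. Expect a bend at about half to three quarters of a stride for vertical force, at one and a half to two strides for mediolateral COP, and somewhere later for anteroposterior COP. The familiar one-stride fit therefore includes flat curve for force while missing much of the COP rise. Guessing from the period can put the bend about twice too early for the first two, and four times or more for the third.

1. Keep an equal stretch of every recording, say 150 strides, without filtering.
2. Interpolate with splines to 200 samples per stride.
3. Find a separate delay for each signal at the first minimum of mutual information. Use false nearest neighbours to choose the embedding dimension, which is often five.
4. For every embedded point, locate the nearest one belonging to a different cycle. Let y(t) be the mean of ln(separation) after t strides.
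5. Plot far enough to see a plateau, giving anteroposterior COP the most room.
6. Set R = max(y) − y(0). Fit a straight line starting where y first reaches y(0) + 0.1R and ending where it first reaches y(0) + 0.9R. Its slope is your exponent per stride. Measuring from y(0) keeps your measurement units from moving the endpoints.
7. Inspect the fitted lines, then nudge the thresholds and curve length. These curves wobble enough for endpoints to matter. Don't use the rule if a slow tail dominates R.
8. Compare gaze conditions within participants, checking speed as a covariate, particularly for the vertical and anteroposterior exponents.

The bend times were judged by eye on one treadmill, so trust your own plots first. This approach buys consistency, though better reliability is unproven. Add ordinary step or stride fits for comparison with published numbers.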